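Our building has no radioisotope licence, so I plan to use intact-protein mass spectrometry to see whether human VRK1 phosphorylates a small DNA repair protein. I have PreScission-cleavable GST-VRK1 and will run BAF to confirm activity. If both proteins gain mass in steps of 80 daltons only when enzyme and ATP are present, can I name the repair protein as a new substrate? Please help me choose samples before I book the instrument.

Add samples made with cleaved VRK1, because your present controls only show what the fusion preparation can do. With a radioactive readout, GST-VRK1 phosphorylates free histone H3, yet that signal drops out of sight after GST removal while BAF labelling stays the same. The effect doesn't appear in every assay format, so your protein and readout need their own comparison.

You may wonder why a tag would do this. The cause is unknown. GST could change the kinase's shape or its affinity for a substrate, or a contaminant could accompany the fusion. Your decision doesn't depend on which, if any, is right, since you need to see activity without GST in every case.

Incubate part of the stock with PreScission protease at 4 °C for 22 hours, and remove free GST and the GST-tagged protease with glutathione resin. React equimolar cleaved and intact enzyme with each protein in parallel, stopping before phosphorylation plateaus. Compare the phosphorylated fractions, checking that BAF's agree. Book time for all four combinations, and name the repair protein only if cleaved VRK1 also shifts its mass.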